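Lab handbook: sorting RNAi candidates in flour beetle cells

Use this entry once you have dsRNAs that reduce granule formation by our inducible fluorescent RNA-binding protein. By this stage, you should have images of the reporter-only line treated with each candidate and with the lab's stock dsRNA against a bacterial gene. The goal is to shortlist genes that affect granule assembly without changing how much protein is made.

1. Plate untreated cells, the stock control and an unrelated control dsRNA, inducing all identically. One chance match can make a control lower expression, letting equally dim candidates pass.
2. Compare per-cell brightness across independent experiments, because replicating the stock control alone cannot expose its bias.
3. If all three agree well within your tolerance, score normally, since the baseline holds.
4. If just one control is dim, replace it and retest the shortlist, since that reagent is suspect.
5. If both are equally dim, keep dose-matched controls, since dsRNA treatment itself is probably responsible.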